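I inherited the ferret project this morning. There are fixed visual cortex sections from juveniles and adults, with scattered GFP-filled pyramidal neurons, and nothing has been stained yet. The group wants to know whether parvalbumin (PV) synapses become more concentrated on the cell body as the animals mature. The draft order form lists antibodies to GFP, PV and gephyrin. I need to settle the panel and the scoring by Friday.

Above all, I must define synapses by a presynaptic marker facing a receptor, so I'm adding VGAT and GABA-A receptor antibodies. Insisting on gephyrin loses up to about a third of somatic PV synapses in mouse cortex, against a tenth or so on dendrites. If ferrets are similar, I'd underestimate the somatic share, and any change in scaffold with age could look like synapses relocating. The mouse evidence is slim, so I need my own error rates.

Since α1 expression rises during development, I'll pilot γ2 beside it. I'll count PV/VGAT boutons touching the GFP cell with a receptor punctum on its membrane no more than 0.15 µm away, edge to edge in 3D. Gephyrin can be an annotation, but it gets no veto.

What will that rule miss? I'll request correlative electron microscopy to find synapses independently, giving separate detection rates for soma and dendrites at each age. I'll subtract the chance pairings seen with a shifted receptor channel, then divide by those rates. If raw contacts and confirmed contacts show different age trends, I'll examine marker coverage before claiming maturation.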